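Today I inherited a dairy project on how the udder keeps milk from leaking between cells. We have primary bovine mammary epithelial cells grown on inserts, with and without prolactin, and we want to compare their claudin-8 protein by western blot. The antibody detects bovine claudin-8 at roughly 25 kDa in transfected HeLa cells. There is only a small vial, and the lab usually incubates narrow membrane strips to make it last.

I will spend the antibody on a full membrane spanning about 15 to 250 kDa. Native claudins sometimes stay assembled in SDS and run several times higher than a transfected control, so a strip could miss mine entirely. I do not know whether bovine claudin-8 does this, and it may well be a monomer. To find out, I will compare equally mature mammary cultures given control siRNA or either of two independent claudin-8 siRNAs. Whichever bands drop with both are the ones I will quantify, wherever they sit.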